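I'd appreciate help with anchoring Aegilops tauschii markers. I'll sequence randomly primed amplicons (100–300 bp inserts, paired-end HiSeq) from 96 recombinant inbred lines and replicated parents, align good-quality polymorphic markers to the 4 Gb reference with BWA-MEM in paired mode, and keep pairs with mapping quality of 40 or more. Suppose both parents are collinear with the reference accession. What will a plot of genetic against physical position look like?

I'll follow a marker from the genome to the plot. Random primers amplify a reproducible subset of sites, and the replicated parents help discard erratic products. Each surviving fragment yields two reads from the same 100–300 bp molecule, often overlapping.

Could those reads land at different sites in such a repetitive genome? Aligned separately they might, but BWA-MEM in paired mode uses their expected spacing and orientation, and can rescue an ambiguous read beside its mate. Fragments that fit several repeat copies equally well get low mapping quality and are dropped. Chimeras or copies missing from the reference could still give confident wrong placements, but these would have to be common to obscure the trend. I expect only scattered outliers, and requiring proper pairs will remove some.

What gets left behind is mainly repetitive sequence, so coverage may thin around the centromeres. That changes the spacing of points without moving the retained ones. Their genetic positions then depend on crossovers, which in Aegilops tauschii are concentrated toward the chromosome ends.

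With collinear parents, I expect seven essentially monotonic curves, one per chromosome, once the linkage groups are oriented. With megabases on the horizontal axis and centimorgans on the vertical, each should rise steeply at one end, flatten across a broad pericentromeric region of roughly a few hundred megabases, and rise steeply again. With 96 lines, there will be small steps of cosegregating markers and a few stray points. The anchoring should work as planned, although genetic order within each plateau will be poorly resolved.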